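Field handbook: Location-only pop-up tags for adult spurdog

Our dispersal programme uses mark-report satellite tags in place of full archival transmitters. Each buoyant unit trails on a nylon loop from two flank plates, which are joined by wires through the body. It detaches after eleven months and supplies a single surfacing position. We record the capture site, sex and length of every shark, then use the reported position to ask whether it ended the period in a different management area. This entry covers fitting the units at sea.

1. Position the plates so that the front wire will cross the cartilage at the base of the first dorsal spine. These units pull on their mounts as other towed tags do. Wires placed farther back, in muscle alone, can work free in roughly six or seven months, although the timing may vary with the tag.
2. Confirm the route beforehand in a carcass of matching size, because no standard depth exists.
3. Drive the front hollow needle across just where the spine begins, keeping off the hard spine and the vertebrae beneath. Expect firm resistance, since cartilage is tougher than muscle.
4. Run the rear needle parallel through muscle, one hole spacing behind, so that the plates align. Thread both wires and secure the plates over silicone pads to cushion the skin.
5. Size the loop to clear the fin with little slack, which limits snagging.
6. Retrieve early risers where possible, as the evidence for this anchor is slim. Plates and harness still on the unit suggest that the wires pulled out.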